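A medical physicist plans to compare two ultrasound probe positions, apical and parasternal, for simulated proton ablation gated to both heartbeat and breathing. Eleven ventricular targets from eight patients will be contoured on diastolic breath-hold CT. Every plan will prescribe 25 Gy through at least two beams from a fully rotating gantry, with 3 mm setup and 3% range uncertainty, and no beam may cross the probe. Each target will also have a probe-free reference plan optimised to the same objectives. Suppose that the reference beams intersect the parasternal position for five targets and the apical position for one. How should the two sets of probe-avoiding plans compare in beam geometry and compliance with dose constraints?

Let's follow the protons from the nozzle. The first place we could lose them is the probe, which would shorten their range and scatter them. We have forbidden those paths, so five parasternal plans and one apical plan need different angles. Those counts tell us how often the preferred route is blocked. For a plan to fail, nearly all acceptable alternatives must disappear too, which is unlikely with one small obstruction and a full gantry.

Next, the redirected protons cross chest wall, perhaps lung, and healthy heart, leaving entrance dose along the way. They then stop around the target. Could a longer path push dose into a neighbouring organ? An extra 3 cm of water-equivalent depth adds only about 1 mm to our 3% range allowance. That, or a changed stopping direction, could matter beside an organ already at its limit, but reoptimisation usually has room to compensate. A target abutting the stomach or a coronary artery would also trouble the reference plan.

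Finally, we turn deposited dose into histograms. All plans use the same diastolic breath-hold anatomy, so residual motion is left out equally, and our conclusion concerns planned dose.

We should therefore expect more frequent beam rearrangement with the parasternal probe, five targets against one, while the remainder can keep their reference geometry. Both sets should achieve comparable target coverage and meet essentially the same constraints as the probe-free plans, with some redistribution of low and intermediate dose. The apical position is more convenient for planning, but the parasternal position should be about as compliant.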